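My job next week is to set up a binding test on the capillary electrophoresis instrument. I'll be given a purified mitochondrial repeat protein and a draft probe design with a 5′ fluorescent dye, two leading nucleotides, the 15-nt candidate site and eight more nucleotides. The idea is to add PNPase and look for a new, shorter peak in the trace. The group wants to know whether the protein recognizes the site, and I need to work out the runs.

The instrument can only show what the digest leaves behind. PNPase can degrade a short site with a 3′ tail instead of stalling at the protein, so a trace with no new peak could come from a real binder. I need a probe ending 0–1 nt after the site, and for that probe my signal will be survival of the original peak. Since laboratories report different outcomes from trimming, I'll run it alongside the draft probe, with the same dye and 5′ end.

First I'll make the buffer: 20 mM Tris-HCl pH 8.0, 100 mM KCl, 10% glycerol, 1 mM spermidine, RNase inhibitor and 2 mM each of DTT, MgCl₂ and sodium phosphate. Each 14 µL reaction gets trace probe and 1.2 µg protein, followed by 20 minutes on ice. Then I'll add 0.2 µg PNPase for 30 minutes at 25°C.

Each probe also needs a tube with protein but no PNPase. That is my reference, because the preparation might bring its own nucleases. I'll add one control with 1.2 µg BSA replacing the protein and another with a labelled nonbinding RNA. If either retains RNA after digestion, I must adjust the assay before calling anything specific.

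Next I'll stop and denature the samples, add an equal amount of internal standard to each, and separate them under denaturing conditions. I'll divide each full-length peak area by the standard's area to correct for injection differences. Survival is that corrected area with PNPase divided by the corrected area without it. I'll also inspect the tailed traces for shorter peaks that depend on the protein.

If both probes vanish, I'll confirm binding by gel shift, then try a longer site, less PNPase or Dis3. If the draft probe survives or gives a protein-dependent fragment, it stays. If only the trimmed probe survives, I'll build the instrument method around that one.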